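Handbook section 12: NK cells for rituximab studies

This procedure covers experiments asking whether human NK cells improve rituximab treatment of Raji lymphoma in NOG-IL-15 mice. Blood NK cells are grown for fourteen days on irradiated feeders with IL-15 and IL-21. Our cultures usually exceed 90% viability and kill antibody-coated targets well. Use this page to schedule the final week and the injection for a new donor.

1. Irradiate the mice with 0.9 Gy on day −4, because this strain handles 1.5 Gy badly.
2. **On day −2, wash the cells and reseed at one million per mL in RPMI with 10% serum. Add no further cytokines.** Cells stimulated until harvest can cause weight loss within 48 hours, drastically with some donors, and a harvest wash leaves them activated. Grow extra to cover losses.
3. Stain before and after this rest. Falling CD69 indicates reduced activation, while viability, CD16, NKp46 and NKG2D should hold.
4. On day 0, wash and inject ten million cells intravenously. Host IL-15 sustains them, and antibody-dependent killing appears preserved.
5. Record baseline and daily weights so that humane endpoints are applied promptly.
6. Pilot every donor in irradiated mice, since the supporting evidence is limited. Require steady weight, minimal plasma human IFN-γ and circulating human CD45⁺CD56⁺ cells at three weeks. If activation or weight loss persists, rest for four days or change donors.
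7. Run untreated, NK-only, rituximab-only and combination groups, because either treatment can act alone.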